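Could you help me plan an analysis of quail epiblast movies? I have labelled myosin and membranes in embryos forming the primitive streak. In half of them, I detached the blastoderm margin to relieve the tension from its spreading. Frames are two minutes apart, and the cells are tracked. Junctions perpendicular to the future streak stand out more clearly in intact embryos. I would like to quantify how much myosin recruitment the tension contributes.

Measure how strongly each cell is polarised separately from which way it points. Tension may steer myosin-rich junctions into your perpendicular class, making that class brighter although no junction has gained anything.

1. Put the movies on a common clock using the onset of tissue extension, and verify it against an event that detachment leaves alone. Confirm comparable labelling and imaging.
2. Plot cell elongation, cell orientation and junction angles. Wherever the groups diverge, an axis-based score may mislead.
3. In each cell and frame, regress mean junction intensity on cos2θ and sin2θ, with an intercept. Measure θ from the streak axis and call the slopes a and b.
4. Compute that cell's amplitude, A = √(a² + b²), and only then average within the embryo. This order matters most, since averaging the slopes makes strongly polarised but disordered cells look weak.
5. Use A and dA/dt as your main outcomes, with each embryo counting once. Compare mean junctional density as well, because A misses a uniform addition of myosin.
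6. Obtain the deviation from the perpendicular, δ = ½·atan2(−b, −a). Plot |δ| and A·cos2δ alongside A.
7. Shuffle intensities among each cell's junctions and refit. This estimates each group's noise floor, which matters because noise inflates A in dim movies.
8. On junctions parallel to the pull, compare rates of length and intensity change. Enrichment by stretch predicts faster density gain than in relaxed embryos at that stage. Equal density despite lengthening suggests compensation for dilution.

Higher or faster-rising A in intact embryos would support extra recruitment. A gap that emerges only in the angle and projected score points to alignment. Results from other groups are mixed, so let these checks decide for quail, and give confidence intervals because a small effect could escape detection.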